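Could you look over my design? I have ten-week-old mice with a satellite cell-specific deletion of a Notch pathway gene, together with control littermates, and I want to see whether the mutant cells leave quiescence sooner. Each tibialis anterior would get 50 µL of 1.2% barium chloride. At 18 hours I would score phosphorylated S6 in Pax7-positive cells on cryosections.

Give both genotypes 10 µL of the 1.2% solution instead. Your planned 50 µL leaves far fewer detectable satellite cells at 18 hours, whether through its bulk or its larger barium dose, so you would be comparing badly depleted populations. Even the small injection removes roughly half the normal count, and your conclusions will concern the rest. It can also spare some tissue, so inspect several levels and score phosphorylated S6 separately in damaged and intact areas. Add uninjured controls for each genotype, report cell numbers with percentages, and base the comparison on the damaged areas.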